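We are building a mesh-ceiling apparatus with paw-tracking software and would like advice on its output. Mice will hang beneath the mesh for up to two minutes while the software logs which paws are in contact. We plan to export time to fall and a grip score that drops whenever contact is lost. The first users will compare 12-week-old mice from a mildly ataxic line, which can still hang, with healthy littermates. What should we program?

Drop the penalty for every lost contact, because it could rank healthy mice as worse. On the ordinary inverted grid, heterozygous controls release their hindlimbs roughly twenty times as often as 16-week-old woozy mice, which have ataxia and muscle disease. The mutants pause more but hang about as long, so time to fall misses their impairment. Your line, age and apparatus differ, so build in a check.

1. Save video of every run, with a 120 s cutoff. Have an observer blind to group score the footage, and compare the software's labels with those scores.
2. Label a hindlimb release when the hindpaws leave the mesh while the forepaws hold. Exclude it from error totals. Give missed grasps and grip loss leading straight to a fall their own counters.
3. Export the number and summed duration of immobility episodes. Pauses in woozy mice average a little under 3 s, so a 3 s filter could erase many. Try 1 s, and inspect coded pilot videos before fixing the setting.
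4. Export latency and whether each mouse reached the cutoff. Similar latencies near the limit do not establish normal function.
5. When hang times differ, divide counts and immobile time by time spent hanging.
6. Test the same mice on a beam, and calculate Spearman correlations within each genotype. Fewer missteps with more releases, and more missteps with more immobility, support reading releases as good and immobility as bad. Opposite trends argue against that reading. Check before relying on releases in one sex too, since the woozy difference is established only with sexes pooled.

Warn users that with marked weakness or hindlimb paralysis, dangling may well indicate impairment and latency may remain the better measure.

For this line, export latency, immobility and releases as separate outputs, and treat releases as a provisional sign of better function while you run the beam check.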